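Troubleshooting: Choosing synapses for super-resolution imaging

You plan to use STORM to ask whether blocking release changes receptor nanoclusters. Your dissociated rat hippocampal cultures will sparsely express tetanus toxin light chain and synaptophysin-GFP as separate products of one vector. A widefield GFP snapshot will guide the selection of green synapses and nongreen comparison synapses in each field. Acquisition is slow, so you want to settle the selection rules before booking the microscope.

Problem: The snapshot identifies silenced terminals when they are clearly green, but it cannot certify the rest as active. Many terminals devoid of intact VAMP2, the toxin's substrate, have no measurable GFP in these cultures. Silent synapses among the controls would mask changes in nanoclusters, however finely you resolve the receptors.

Action: Prepare sister coverslips with a virus carrying the reporter alone. Keep the ages at infection and fixation identical. On both kinds of coverslip, acquire only spines clearly apposed to a green terminal, and compare those groups. This is a protective choice whose results have not been set directly against those from neighbor controls.

If you need controls in the same field: Label intact VAMP2 and bassoon in several preparations of both culture types. Confirm that the VAMP2 antibody stains most toxin-free terminals and leaves green toxin terminals unstained. Choose nongreen neighbors without viewing VAMP2, then compare the proportions that lack it. A higher proportion in toxin cultures flags a problem but does not identify its source. Accept neighbors if the proportions agree closely and precisely. Otherwise, book the time for reporter-only coverslips.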